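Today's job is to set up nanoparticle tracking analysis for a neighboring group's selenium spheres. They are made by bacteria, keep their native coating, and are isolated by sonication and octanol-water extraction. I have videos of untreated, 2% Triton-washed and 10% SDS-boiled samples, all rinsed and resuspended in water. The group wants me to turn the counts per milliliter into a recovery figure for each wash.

The camera tracks a cluster as one object, so fewer tracks need not mean lost material. I cannot exempt the Triton sample. That detergent removes less of the lipid-rich coat than boiling SDS but can produce more clumping. SDS may leave diameter alone or increase it, for reasons nobody has established.

I will request three independent batches, identically rinsed, and record each treatment in triplicate. My main check is to compare full size distributions with the untreated control and examine several electron microscopy fields, since large clusters may escape tracking. SDS portions boiled for 0, 10 and 30 minutes will show whether size creeps upward.

For recovery, I will divide total selenium after washing by total selenium before it. Coating loss needs its own lipid, protein and carbohydrate assays on pelleted particles, calculated as 1 − treated/untreated on a dry-mass basis. Similar diameters would not prove similar coats.

Published outcomes are inconsistent across labs, so I will test for aggregation here before blaming it for any missing counts.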